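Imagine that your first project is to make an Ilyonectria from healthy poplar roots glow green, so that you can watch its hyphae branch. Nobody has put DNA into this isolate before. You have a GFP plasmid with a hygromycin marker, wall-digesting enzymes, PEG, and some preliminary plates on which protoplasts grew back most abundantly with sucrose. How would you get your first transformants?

You will be tempted to use sucrose throughout, or to borrow a sorbitol recipe. Either could leave you with empty plates. The sugar present during PEG treatment can change the yield by tens of times, and regeneration does not predict the winner. Nobody knows why. In this genus, begin with mannitol.

For 100 mL of buffer, combine 20 g mannitol, 0.735 g calcium chloride dihydrate, 5 mL of 1 M Tris-HCl at pH 8.0, and water to volume. Make 40% PEG4000 in that buffer. You are close to saturation, so warm it and look out for crystals.

Digest 72-hour mycelium for two to three hours at 30 °C in 0.7 M NaCl containing 20 mg/mL driselase and 10 mg/mL lysing enzyme. Younger cultures yield less, and you need the driselase. Suspend the protoplasts in buffer at 2 × 10⁷ per mL, and add 10 µg plasmid to 200 µL. After thirty minutes on ice, slowly add 1 mL PEG solution and wait another thirty.

Recover overnight at 20 °C in medium containing 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre. Embed in the same medium with agar and 10 µg/mL hygromycin, then subculture at 25 µg/mL. After six subcultures, check PCR and fluorescence against the wild type.

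Now, this advice has a narrow base, so test it. Cross mannitol, sorbitol and sucrose at 200 g/L with 20%, 40% and 60% PEG in triplicate, keeping protoplasts, DNA and plates identical. Vary both together, because a wrong PEG level hides the right sugar. Include sucrose at 1.10 M to match the others' molarity. Let transformant counts decide.

Finally, compare plating media separately. Percent regeneration is 100 × (colonies with osmoticum − colonies without) / protoplasts plated. Sucrose plates may help after mannitol buffer, but check that they actually give you more transformants.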